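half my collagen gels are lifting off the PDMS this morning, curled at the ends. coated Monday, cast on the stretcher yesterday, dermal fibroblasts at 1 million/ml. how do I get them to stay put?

Most likely the fibroblasts are pulling the gels off a weakly bound coating. At 1 million/ml they can contract collagen overnight, and curled ends are typical. The lifted gels won't reattach usefully, so recast with a covalent anchor.

Plasma treat the PDMS, immediately apply 2% APTES in ethanol for 30 minutes, rinse, then give it 0.5% glutaraldehyde for 30 minutes. Wash very thoroughly, including a long soak, because the residue is toxic, and cast promptly. Without plasma, use fresh 2 mg/ml dopamine in 10 mM Tris, pH 8.5, overnight. If the experiment allows, halve the cell density and drop serum to 1 or 2% to reduce the pull.

Monday's coating may also have been patchy or deteriorated before casting, which would explain losing only half. If water beads on a spare well, prepare fresh surfaces. The other possibility is loading the gels before they have set, so allow an hour at 37°C, add medium down the wall and stretch slowly.

Include two cell-free gels next time. If only the cellular ones lift, it's traction, and if both do, it's coating or handling. Should they still peel, cast the ends around posts or nylon mesh fixed to the PDMS.

For today, move the survivors into low serum and check their edges before stretching, since partly detached gels won't receive the strain you set.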